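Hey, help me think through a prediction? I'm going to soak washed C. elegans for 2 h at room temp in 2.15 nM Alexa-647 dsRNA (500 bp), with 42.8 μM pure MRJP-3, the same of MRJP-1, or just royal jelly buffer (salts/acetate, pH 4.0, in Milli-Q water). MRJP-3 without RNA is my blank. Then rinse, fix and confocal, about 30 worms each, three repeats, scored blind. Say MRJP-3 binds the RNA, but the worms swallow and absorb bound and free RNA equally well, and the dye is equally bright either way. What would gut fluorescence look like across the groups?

Gut signal depends on how much labelled RNA goes in, how much stays through rinsing and fixation, and how brightly it shines. All three RNA groups get the same 2.15 nM, and you've stipulated equal swallowing, absorption and brightness. MRJP-3 is in roughly 20,000-fold molar excess, so it could bind most of the RNA, but under those assumptions binding gives no delivery advantage.

I did wonder whether free RNA might degrade in the control soaks, making MRJP-3 look better simply because it protects its cargo. For that to matter, a substantial share would have to break down within two hours, and the labelled fragments would have to be taken up or retained less well. Double-stranded RNA resists many common RNases and is chemically stable at pH 4 over that time. With washed worms, pure proteins and clean buffer, there should also be little nuclease in the soak. A few nicks would leave the dye attached to sizeable RNA anyway, so I wouldn't expect a visible difference from this.

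You should see about the same Alexa-647 gut fluorescence with MRJP-3, MRJP-1 and buffer alone, probably mostly in the lumen. Individual worms will vary with how much they swallow, but the distributions should overlap, with no consistent winner across your three repeats. The MRJP-3 blank without RNA should show only the low far-red background.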